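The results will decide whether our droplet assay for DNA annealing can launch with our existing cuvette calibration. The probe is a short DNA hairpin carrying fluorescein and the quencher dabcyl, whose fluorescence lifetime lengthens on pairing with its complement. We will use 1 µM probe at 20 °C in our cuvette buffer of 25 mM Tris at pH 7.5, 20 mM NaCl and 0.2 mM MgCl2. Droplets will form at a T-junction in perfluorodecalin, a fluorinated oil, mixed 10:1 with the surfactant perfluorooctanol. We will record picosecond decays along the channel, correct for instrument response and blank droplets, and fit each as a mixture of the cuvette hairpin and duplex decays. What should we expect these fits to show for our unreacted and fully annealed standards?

The calibration transfers only if the probe experiences the same environment in a droplet as in a cuvette. Fluorescein is sensitive to pH, but 25 mM Tris should absorb trace acidity from the oil. Loss into the oil seems equally unlikely, since highly charged DNA cannot readily dissolve in a fluorocarbon. I can set both aside.

The interface is harder to dismiss. Perfluorooctanol has only a hydroxyl head, with no polymer brush to keep solutes away, and dabcyl is hydrophobic. DNA could therefore remain in the water while its quencher sticks to the boundary. Is there enough surface to matter? Taking an illustrative droplet 100 µm across, volume divided by area is about 17 µm. At 1 µM there are 600 molecules per cubic micrometre, so each has about 100 square nanometres available, enough to accommodate much of the probe. Diffusion would deliver it within seconds, and internal circulation would help. Low salt also leaves the stem easier to fray, although the cuvette reference already includes the fraying that occurs in solution.

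If adsorption pulls dabcyl away from fluorescein or loosens the stem, the lifetime lengthens without any complement. The fit can only interpret that as duplex. With tenfold quenching, say, unquenching just 5% of the hairpins would make them supply about a third of the photons. Blank droplets contain no probe, so subtracting them cannot remove this. The duplex already holds its labels apart and should change less.

I therefore see a substantial risk that the unreacted standard will fit as partly annealed, possibly increasingly so downstream and with systematic residuals, while the annealed standard stays near its cuvette value. I am fairly confident of the direction, but unsure of the size. I would hold the launch until both standards have been measured separately in droplets along the channel. If they depart from the cuvette decays, I would switch to a PEG-based fluorosurfactant in a compatible oil and recalibrate in those droplets.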